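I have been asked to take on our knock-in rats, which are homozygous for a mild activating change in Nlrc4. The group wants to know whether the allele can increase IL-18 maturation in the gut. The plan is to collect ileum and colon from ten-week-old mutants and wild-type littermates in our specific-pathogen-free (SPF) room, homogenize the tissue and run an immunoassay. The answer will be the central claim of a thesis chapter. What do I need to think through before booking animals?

Each reading will come from an animal's genotype and its gut microbes acting together. In wild-type mice, baseline intestinal IL-18 depends on the microbiota. Using littermates makes that background equal, but it is still there.

This matters in homozygous NLRC4 V341A mice. Their whole intestine can show no clear excess of mature IL-18 under SPF housing, yet show one germ-free, where wild-type IL-18 nearly vanishes. Microbially induced IL-18 may cover the mutant's share, or colonization may bring both genotypes to one regulated level. For our rats this is only a risk, so I should check cheaply first.

I will assay serum as well as whole ileum and colon from SPF littermates. I will also blot whole tissue and isolated colonic epithelium for precursor and mature IL-18, remembering that epithelium may show only precursor. A clear mature excess in tissue would answer the question. A difference confined to serum or precursor would make the line a candidate for germ-free comparison.

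That would take months and a gnotobiotic facility that handles rats. We would transfer heterozygous embryos into germ-free foster mothers and intercross the offspring in positive-pressure isolators. I would need four groups matched for age and sex: homozygous mutants and wild-type littermates, each under germ-free and SPF housing.

I would quantify mature IL-18 in whole ileum and colon by immunoassay, divide by tissue weight, and confirm cleavage on a blot with one rat per lane. I would report the genotype difference separately for each housing condition, since a germ-free excess would not establish one in colonized gut. Our allele could also need microbial priming and lose its phenotype in the isolator.

I will book the expanded SPF experiment now. If whole tissue is negative, I will write "no detectable effect under SPF housing" and, because the chapter depends on maturation, use any serum or precursor difference to request rederivation.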